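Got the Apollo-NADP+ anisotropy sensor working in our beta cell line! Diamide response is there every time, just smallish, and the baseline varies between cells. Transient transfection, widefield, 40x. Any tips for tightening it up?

My best bet is that background and expression differences cause most of the scatter. Apollo's response is naturally small, so a reproducible diamide response is a good start. Plot baseline anisotropy against brightness and field position in your existing data to see what needs fixing.

If the dim cells scatter most, suspect background. Subtract it separately from each polarisation channel, image in phenol red free buffer and calculate anisotropy from summed cytoplasmic intensities. If the brightest cells drift, check for saturation and set a fixed expression window. Imaging at about 48 hours helps maturation, and a sorted stable pool is the fallback.

A dependence on position points to the optics. Register the channels with beads and map the G factor across the field using dilute fluorescein, which has nearly zero anisotropy. Check your objective too, because high numerical aperture mixes polarisations and compresses the response. If yours is a 1.3 oil lens, try a 0.75 air.

What remains may be real metabolic variation. Preincubate for an hour in 1 to 2 mM glucose, hold the stage at 37 °C and keep confluence and passage consistent. The R198P control, which doesn't respond to NADP+, is useful here, since similar scatter with it points to a technical cause.

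Finally, finish each run with 15 mM glucose followed by a saturating diamide dose, established by titration. High glucose lowers NADP+ and raises anisotropy, so it should widen the diamide drop. Scaling each cell between those two plateaus removes much of the baseline offset, but keep the raw values for treatments that might shift either endpoint.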